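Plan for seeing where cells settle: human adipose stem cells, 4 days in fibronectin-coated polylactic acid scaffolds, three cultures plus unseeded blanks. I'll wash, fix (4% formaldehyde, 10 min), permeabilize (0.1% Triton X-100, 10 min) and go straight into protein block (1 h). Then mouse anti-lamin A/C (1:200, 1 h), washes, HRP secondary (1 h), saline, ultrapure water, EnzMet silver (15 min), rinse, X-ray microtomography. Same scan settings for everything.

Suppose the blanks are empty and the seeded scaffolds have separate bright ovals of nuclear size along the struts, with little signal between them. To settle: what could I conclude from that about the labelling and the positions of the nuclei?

The scan detects silver, so the question is what put it there. You have no peroxide quench, and unseeded blanks cannot reveal deposition by the cells' own peroxidases. To mislead you, though, that activity would have to survive fixation, rival the bound HRP and be concentrated in nucleus-sized bodies. That is a serious possibility with red cells or granulocytes, but cultured adipose stem cells have little comparable activity, and their peroxide-handling enzymes are mainly in the cytosol, peroxisomes and mitochondria. These would give diffuse or speckled cytoplasmic silver, as would most nonspecific antibody binding. Separate ovals with little between them fit neither explanation well. Omitting the primary would formally check specificity, but your positional reading doesn't depend on it.

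Reagent access is the other consideration, since antibodies and developer must reach a nucleus for it to appear. After only four days, cells on open struts should form thin, accessible layers. I would suspect poor penetration if the ovals grew steadily dimmer towards the centre, and in that case I would check a cut face with DAPI before calling the core empty. It wouldn't change the positions of the nuclei you do see.

You could reasonably conclude that the lamin A/C labelling worked, depositing enough silver at nuclei to distinguish them from polymer and cytoplasm. The empty blanks argue against scaffold features or spontaneous precipitate, while the size, shape and separation of the ovals support their identity. Filled ovals are fine, because the thin lamina need not resolve as a rim. Their centres map the labelled nuclei in three dimensions and show that those cells lie along the struts at day four, although they don't show cell outlines or how far each cell has spread.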